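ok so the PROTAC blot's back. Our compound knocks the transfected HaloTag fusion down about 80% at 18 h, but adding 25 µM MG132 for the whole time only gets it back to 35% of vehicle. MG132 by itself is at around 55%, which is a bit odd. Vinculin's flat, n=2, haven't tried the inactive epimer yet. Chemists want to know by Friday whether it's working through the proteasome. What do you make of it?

It's suggestive of proteasome dependence, but not conclusive. Compared with MG132 alone, the compound removes about 36% (35 versus 55), down from 80%, so you have partial rescue. Eighteen hours at 25 µM probably suppresses fusion synthesis, which long-lived vinculin wouldn't reveal. Translation slows, and in some cells transgene mRNA falls too, even from a constitutive promoter.

Before Friday, I'd run one shorter experiment in triplicate:

- Treat with PROTAC for 4 to 6 hours, after a one-hour pretreatment with 10 µM MG132 or 1 µM carfilzomib.
- Add a 1 µM MLN4924 arm if you recruit VHL or cereblon, to test cullin dependence.
- Include the inactive epimer, which should leave the fusion intact.

Normalize each arm to its inhibitor-only control. If inhibitor alone still lowers the fusion, check its mRNA by qPCR on DNase-treated RNA. If rescue stays partial, check the pellet and try 100 nM bafilomycin A1. Meanwhile, tell the chemists it's consistent with proteasomal degradation, with confirmation pending.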